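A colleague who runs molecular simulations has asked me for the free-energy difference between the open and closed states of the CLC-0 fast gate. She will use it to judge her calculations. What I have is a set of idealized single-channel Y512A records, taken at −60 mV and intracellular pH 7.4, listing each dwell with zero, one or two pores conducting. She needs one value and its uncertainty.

Her number is ΔG = −RT ln[Po/(1−Po)], so everything depends on Po describing the fast gate alone. Y512A still inactivates often in these conditions, and slow closures shorter than 200 ms can pass for fast ones after the obvious gaps are gone. If they filled 10% of my analyzed time, a true Po of 0.6 would read 0.54, shifting ΔG from about −0.41RT to −0.16RT. More than half its magnitude would vanish.

I will therefore fit the early straight part of the semilog cumulative zero-current dwell distribution to get τ₀. Every zero-current event beyond 5τ₀, around 50 ms, comes out completely, including from the total time. The remaining times at each level give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

Before sending ΔG, I will check occupancies against (1−Po)², 2Po(1−Po) and Po², and model inactivated states explicitly if they disagree. She should get the patch-to-patch scatter, the excluded fraction and the range across cutoffs of 4τ₀ to 10τ₀. If she can switch constructs, C212S appears much cleaner, although the evidence is thin enough that I would verify this in traces filtered at 5 Hz.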